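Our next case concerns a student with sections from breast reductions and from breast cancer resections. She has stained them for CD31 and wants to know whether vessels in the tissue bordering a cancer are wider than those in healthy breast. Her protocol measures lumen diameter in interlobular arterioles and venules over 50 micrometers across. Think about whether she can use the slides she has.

Ordinarily we find vessels with CD31, which can fail in normal lobules. Most capillaries there may show CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels show CD31 and little CD36. Comparing those beds requires counting validated vessels with either marker.

But notice her size cutoff. She is measuring larger vessels, which generally stain for CD31, so her slides will serve. She should measure each lumen's short axis and compare patient averages. Laboratories report mixed staining patterns, so check, as she should, that recognizable arterioles and venules are labeled.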